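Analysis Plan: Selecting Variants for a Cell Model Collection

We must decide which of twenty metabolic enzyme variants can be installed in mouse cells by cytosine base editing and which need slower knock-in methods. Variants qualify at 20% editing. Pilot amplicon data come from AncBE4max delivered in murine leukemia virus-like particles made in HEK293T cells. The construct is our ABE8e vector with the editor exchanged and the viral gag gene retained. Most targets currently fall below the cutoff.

No variant will be assigned to knock-in until packaging has been tested. The native Gag coding sequence can restrict synthesis of the whole fusion, so applying the cutoff now could reject usable targets. The vector's record with ABE8e does not exclude this, because that fast editor may tolerate low loading. Neither would strong expression of free AncBE4max or a dose plateau, since the helper also forms empty particles that could compete for uptake.

First, we will recode the fusion's Gag for the human producer cells without changing its amino acids. This is the principal intervention. The editor, tag, cleavage site, export and localization signals, and Gag-Pol helper will stay fixed.

Second, both constructs will be packaged concurrently, using 4,400 ng guide, 3,375 ng helper, 1,125 ng fusion and 400 ng envelope plasmid per 75 cm² flask.

Third, Cas9 and p30 ELISAs will give loading as editor divided by p30. We will calculate particles as 0.2 × p30 molecules / 1,800, which assumes 20% particle association and 1,800 copies per particle.

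Fourth, dose curves for both versions will guide selection of a common particle dose. Every target will be tested at that dose, with results paired by target.

If cargo and editing both increase, we will conclude that supply was limiting and classify variants with the recoded particles. If cargo does not increase, we will check fusion expression and titrate the fusion-to-helper ratio before classifying. If cargo alone increases, we will examine guide loading, release, uracil repair and deaminase activity.

Assignments will rest on measured values, with no blanket correction of the pilot. Gains can reach severalfold but are usually smaller, and the supporting evidence covers few cell types. Targets still below 20% will go to knock-in and be recorded as failing with the tested formulation.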